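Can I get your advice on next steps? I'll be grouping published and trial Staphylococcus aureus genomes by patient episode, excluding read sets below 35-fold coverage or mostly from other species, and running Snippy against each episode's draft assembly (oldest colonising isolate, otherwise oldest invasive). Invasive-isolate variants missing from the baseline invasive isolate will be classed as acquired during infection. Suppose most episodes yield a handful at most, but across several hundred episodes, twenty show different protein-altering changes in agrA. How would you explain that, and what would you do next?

Chance provides the first comparison. The agrA gene spans about 0.7 kb of a 2.8 Mb genome. Roughly 1,000 mutations across all episodes would put only about 0.2 protein-altering changes there, so twenty represents around a hundredfold excess, well beyond ordinary variation in mutation rate.

Infection with unrelated strains could masquerade as mutation, but such strains usually differ at hundreds to tens of thousands of sites. A handful of differences excludes that explanation, provided the twenty episodes are not the high-count outliers.

Changes in agr can also arise during culture. However, routine isolation involves few passages, offering little opportunity for a new mutant to dominate compared with days or weeks of infection, so this is unlikely to explain most cases.

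The likeliest explanation is convergent selection during infection for reduced Agr quorum-sensing activity. Next, inspect the reads in both baseline and later isolates, confirm close relatedness in those episodes, and test enrichment across all genes, allowing for length and multiple testing. Then classify the changes as truncating or missense, compare delta-haemolysin activity in existing isolate pairs, and examine associations with infection duration, site and treatment. Enrichment alone would not identify the selective pressure or show worse outcomes.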